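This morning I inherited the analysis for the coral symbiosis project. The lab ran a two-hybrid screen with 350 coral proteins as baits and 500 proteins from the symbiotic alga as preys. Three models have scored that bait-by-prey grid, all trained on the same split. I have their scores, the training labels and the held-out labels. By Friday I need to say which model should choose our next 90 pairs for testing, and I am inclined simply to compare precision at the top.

Is there a reason not to? A single ranking goes wrong when the same proteins sit on both axes and self-pairs are scored. Homodimers are much more frequent per pair tested, so a model can ride them through cross-validation and a follow-up assay while turning up almost no partners. With such data I would tally the self-pairs in each list and judge the diagonal separately.

Here, though, one axis is coral and the other is alga. No cell can hold the same protein twice, whatever its row and column numbers. Some of these proteins probably do dimerize, but that was neither measured nor scored. Each hit is already a pairing of the kind we want, so the ordinary comparison is right.

I'll leave out training pairs, rank the rest, and compute the fraction of each top 90 that is a held-out positive, plus the area under the precision-recall curve. As usual, I'll include a baseline that multiplies bait degree by prey degree, to see whether the models do more than pick hubs. The best model chooses our pairs, with positive and random references on the same plates.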